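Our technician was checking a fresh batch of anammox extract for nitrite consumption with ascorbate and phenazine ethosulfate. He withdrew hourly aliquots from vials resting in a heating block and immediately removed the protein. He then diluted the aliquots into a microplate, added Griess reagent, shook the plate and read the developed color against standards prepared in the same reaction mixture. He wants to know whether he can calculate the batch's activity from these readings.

Yes, he can use the readings. Agitation matters during the enzyme incubation, where it appears to reduce the activity of anammox extracts, although support for this is slim. Here only the plate was shaken, after the protein had been removed. Mixing at that stage simply helps the color develop evenly, and he should keep doing it.

He should convert absorbance to nitrite, allow for dilution and fit the linear decline. Subtracting the enzyme-free rate and dividing the result in µM/s by the reaction's protein concentration in mg/mL gives nkat/mg.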